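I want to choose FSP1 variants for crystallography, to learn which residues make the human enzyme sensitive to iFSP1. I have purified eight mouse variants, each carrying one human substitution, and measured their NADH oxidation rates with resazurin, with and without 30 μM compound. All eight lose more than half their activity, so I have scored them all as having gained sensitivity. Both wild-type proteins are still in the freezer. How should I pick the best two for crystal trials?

Your plate has no wild-type mouse enzyme, and at 30 μM that protein would probably lose more than half its activity too. The human specificity of iFSP1 describes its behavior in cells. With purified protein and resazurin, the IC50 is around 13 μM for mouse and 0.33 μM for human, so your scores do not yet show any gain.

Before choosing, thaw both wild types and run curves over 0.01–100 μM, as far as the compound dissolves, holding substrates constant. Fit blank-corrected rates, relative to solvent, to 1/[1 + ([I]/IC50)^h], allowing the slope h to vary.

Rescreen the variants at the geometric mean of your two IC50 values, probably about 2 μM. There, mouse-like protein should retain around 85% and human-like protein around 15%. Include both parents in repeated runs to define their ranges. Fully titrate variants falling below the mouse range, and crystallize those whose IC50 shifts furthest toward human.

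Why iFSP1 inhibits mouse protein without detectable binding is unresolved, so confirm binding separately before committing to co-crystals.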